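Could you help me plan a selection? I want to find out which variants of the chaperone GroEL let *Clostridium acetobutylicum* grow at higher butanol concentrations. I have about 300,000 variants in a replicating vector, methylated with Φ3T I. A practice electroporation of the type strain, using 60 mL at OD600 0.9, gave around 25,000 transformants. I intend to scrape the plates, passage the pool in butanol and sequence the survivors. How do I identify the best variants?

First get the variants into the cells. Your present yield would leave over 90% of them untested, so the winners would merely be the best of a small random sample. The most useful change is to harvest at OD600 0.2–0.25, in a preparation that can improve yield by a few orders of magnitude.

1. Set up overnight serial dilutions in anaerobic 2×YTG at 37°C. Inoculate 310 mL with 10 mL of one that is still growing strongly.
2. Stop at OD600 0.2–0.25. The fivefold larger volume makes up for the low density, so do not wait.
3. Split the culture into six tubes and spin at 5,000 × g and 4°C for 10 minutes.
4. Wash each pellet with 40 mL and then 15 mL of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), combining into two tubes for the final spin.
5. Suspend everything in 1.6 mL and bring it to 10% DMSO.
6. Hold 590 µL with at least 10 µg of library on ice for two minutes in a prechilled 4 mm cuvette. Apply 2.0 kV at 25 µF and infinite resistance.
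7. Add 1 mL of warm 2×YTG, dilute into 9 mL more and leave for at least four hours at 37°C.
8. Collect at room temperature into 0.5 mL. Count tenfold dilutions on selective clostridial growth medium, and spread the remainder for your pool.

Support for this procedure is limited and outcomes elsewhere are mixed, so rehearse with empty vector. Calculate colonies ÷ (micrograms × fraction plated). If that remains around 10³, examine harvest density and methylation first.

Sequence the pool before selection, since some colonies will be siblings formed during recovery. Then passage replicate pools with and without butanol, rank variants by consistent enrichment and retest the leaders in fresh cells.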